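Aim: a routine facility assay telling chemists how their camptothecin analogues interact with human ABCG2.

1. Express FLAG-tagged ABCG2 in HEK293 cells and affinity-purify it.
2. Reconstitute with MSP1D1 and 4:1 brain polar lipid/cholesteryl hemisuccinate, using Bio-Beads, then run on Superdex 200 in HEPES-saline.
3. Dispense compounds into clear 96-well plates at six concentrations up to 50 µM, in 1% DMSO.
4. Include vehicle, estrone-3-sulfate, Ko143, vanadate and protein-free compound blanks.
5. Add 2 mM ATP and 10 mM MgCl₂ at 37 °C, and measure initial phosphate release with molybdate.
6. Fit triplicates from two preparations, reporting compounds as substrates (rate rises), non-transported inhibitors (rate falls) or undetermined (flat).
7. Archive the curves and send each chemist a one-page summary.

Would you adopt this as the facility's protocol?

This assay measures ATP hydrolysis, so its usefulness depends both on measuring that rate cleanly and on what the rate reveals about transport. The measurement looks sound. HEPES avoids phosphate background, purification removes most competing ATPases, and Ko143 and vanadate help establish how much activity belongs to ABCG2. Camptothecins absorb mainly in the near ultraviolet, away from the usual molybdate readout, and compound blanks should expose colour or precipitation. The vehicle control covers the DMSO. Lactone opening may shift apparent potency, but is a secondary concern in short, consistently timed reactions.

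The more serious difficulty is the classification in step 6. ABCG2 hydrolyses ATP without added drug, and in sterol-rich nanodiscs that basal rate can be high, leaving little room for stimulation. A transported compound raises the rate only if the cycle carrying it is faster than the basal cycle. An analogue that binds tightly and is released slowly can therefore lower hydrolysis while still being pumped. Stimulation is suggestive of transport, but does not prove it either. Because both faces of a nanodisc contact the same solution, no accumulation can be measured to settle the matter.

Estrone-3-sulfate and Ko143 could both behave as expected without validating that rule for other compounds. The undetermined category protects against overreading flat curves, but leaves falling curves mislabelled. This matters particularly for camptothecins, a family containing transported drugs such as topotecan and SN-38. Chemists could favour a supposed non-transported inhibitor that is actually exported by resistant tumour cells.

The risk of misleading labels is high enough that the protocol should not be adopted as written, although the fraction affected cannot be predicted. Keep the biochemical procedure and make two changes. First, report only ATPase stimulation, inhibition or no detectable change, with potency where measurable. Second, assign transport status only from a direct assay, such as bidirectional flux across ABCG2-expressing and parental monolayers with and without Ko143. It is nearly certain that hydrolysis alone cannot support the proposed distinction.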